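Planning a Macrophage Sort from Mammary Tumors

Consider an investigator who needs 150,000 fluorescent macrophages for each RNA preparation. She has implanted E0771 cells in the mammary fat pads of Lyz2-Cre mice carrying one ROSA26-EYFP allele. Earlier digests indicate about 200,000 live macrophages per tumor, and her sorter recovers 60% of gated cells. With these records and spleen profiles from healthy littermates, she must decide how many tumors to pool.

The calculation requires a labeled fraction from the tumor itself. Healthy spleen or blood can greatly overstate it, and homozygous Cre does not reliably make up the difference. Reasonable starting values are 0.5 for tumor macrophages, monocytes and CD11b+ dendritic cells, and only 0.2 for tumor neutrophils.

Yield per mouse equals live target cells × labeled fraction × sort recovery. Here, 200,000 × 0.5 × 0.6 gives 60,000 cells. Dividing 150,000 by this yield and rounding up gives three mice per preparation.

Because the starting values derive from a single model and reporter, and findings vary among laboratories, they must be replaced by pilot measurements at the intended endpoint. Gate macrophages by surface markers, then set the EYFP threshold with a tumor-bearing mouse lacking Cre. Examine blood and lung alongside each tumor. Neutrophils generally label better in lung, and nearly complete labeling of alveolar macrophages verifies the driver and reporter.

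If the RNA must represent all tumor macrophages, sort on surface markers alone.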